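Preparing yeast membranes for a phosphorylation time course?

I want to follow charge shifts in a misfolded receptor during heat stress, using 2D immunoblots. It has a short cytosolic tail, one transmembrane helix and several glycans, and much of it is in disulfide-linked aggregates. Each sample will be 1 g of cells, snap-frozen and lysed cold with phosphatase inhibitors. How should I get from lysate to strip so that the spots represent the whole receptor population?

Best answer: Everyone will warn you about dephosphorylation, but freezing, cold lysis and inhibitors already address it. Pay attention instead to the fact that your target is both an aggregate and a membrane component. People like to purify aggregates by dissolving everything around them. When the surroundings are a bilayer that the aggregate passes through, doing so can leave larger lumps that are difficult to redissolve, probably because the naked helices pack together.

For you, that would mean selectively losing the aggregated receptor. The remaining spots could be an unrepresentative minority, and if heat changes how much is aggregated, a shift in recovery could pass for a shift in phosphorylation.

So don't borrow the Triton X-100 wash from inclusion body protocols. On yeast membranes it can enlarge these aggregates so that even reducing focusing buffer leaves them in the pellet. Keep detergent out of lysis and any rinse, using 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF with your inhibitors. Remove debris at just 800 × g for 5 minutes, then bring down the membranes at 16,000 × g for 45 minutes at 4°C.

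Drain well and add 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. The CHAPS is fine in this mixture, and the DTT is essential. Mix for an hour at room temperature, repeat the long spin at 20°C, and focus the supernatant with 0.5% ampholytes.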